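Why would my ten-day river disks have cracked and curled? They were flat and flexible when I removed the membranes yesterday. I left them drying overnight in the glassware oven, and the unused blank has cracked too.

The oven is almost certainly responsible. The blank cracked without ever seeing the river, and glassware ovens are often hot enough to shrink and embrittle a disk's support or binder, while rapid, uneven drying curls the edges.

The disks may still be extractable, so keep each one with all its fragments and freeze them until you are ready. Solvent would run straight through the cracks on a manifold, so soak and shake each in a tube with two 10 mL portions of your usual eluent, adding internal standards first. Centrifuge, combine and filter the extracts, and treat the blank identically.

The bigger concern is loss of volatile or heat-sensitive analytes, which standards added now cannot correct. Check the oven temperature, then spike four fresh, conditioned disks, giving two the same night in the oven and drying two at room temperature. Similar recoveries would support using your results with a note. If the heated pair is low, report the affected compounds as minimum values, and redeploy if you need firm numbers or reliable non-detects.

Next time, draw air through the disks on the manifold for about 30 minutes, or leave them loosely covered on solvent-rinsed foil at room temperature until dry. Then wrap them individually and store them at −20 °C.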